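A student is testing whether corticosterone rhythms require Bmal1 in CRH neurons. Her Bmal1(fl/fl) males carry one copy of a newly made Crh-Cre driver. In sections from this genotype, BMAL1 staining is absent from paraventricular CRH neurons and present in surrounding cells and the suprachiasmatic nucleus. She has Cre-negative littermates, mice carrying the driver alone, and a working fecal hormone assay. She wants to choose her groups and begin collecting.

Most people would first keep Cre heterozygous and compare these mice with controls, and here that is correct.

**Question 1. When would that choice mislead her?**

It would mislead her if one copy left BMAL1 in the target cells. This can happen with Crh-IRES-Cre and floxed Bmal1, producing normal hormone rhythms and calling for two copies plus homozygous Cre-only controls. Evidence for that requirement is limited and varies by lab, so every driver and allele pair should be checked by staining.

**Question 2. Does she need another generation of breeding?**

She does not. Her sections already show selective protein loss in the very genotype she will test. A second copy would cost time and add possible side effects.

**Question 3. How should she proceed?**

She should compare her one-copy knockouts with Cre-negative littermates and one-copy driver-only mice. Following a week's habituation and a day without light, she should take four-hourly fecal samples for three days in darkness, then compare individual amplitudes and test peak-time clustering with a Rayleigh test.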